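To a cell biologist, protein tagged in an axon during a short pulse seems sure to have been made on the spot. However, tagging the cell body alone can produce axonal signal, possibly because the protein or tag moves. Generally, a marker that persists can be found beyond the place or time that produced it.

Exercise

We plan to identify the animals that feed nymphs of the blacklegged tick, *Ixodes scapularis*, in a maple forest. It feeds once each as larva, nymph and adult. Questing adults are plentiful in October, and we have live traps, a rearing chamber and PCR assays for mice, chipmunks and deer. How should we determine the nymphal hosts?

Solution

Host DNA corresponds to the tag, the larval meal to the cell body, and the nymphal meal to the axon. DNA carried forward would make larval hosts seem to feed more nymphs than they do.

In the related *Ixodes ricinus*, larval DNA can survive two molts and be an adult's only signal. Results are mixed even there, so for this species it is a suspicion to test. Rear ticks on one host species as larvae and another as nymphs, then assay the adults in triplicate at several ages. Carryover should show up as the first host's DNA. Meanwhile, identify nymphal hosts by collecting nymphs from animals. Report wild adults' detections as stage unresolved, including single ones, and keep two-host results when controls rule out contamination and cross-reaction.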